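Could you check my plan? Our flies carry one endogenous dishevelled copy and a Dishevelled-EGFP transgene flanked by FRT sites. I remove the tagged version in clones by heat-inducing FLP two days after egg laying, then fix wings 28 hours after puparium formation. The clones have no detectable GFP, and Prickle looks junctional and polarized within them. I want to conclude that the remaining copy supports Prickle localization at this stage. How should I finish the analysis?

Your reading is reasonable, and a standard endpoint comparison will test it. An untagged copy can fail to protect when tagged scaffold is suddenly pulled out of assembled junctional complexes. Partners may then be released briefly, even in neighboring cells. You, however, excise DNA about four days before fixation. The tagged protein disappears through turnover and cell division, and the pupal junctions are built with the endogenous supply. Nothing is being extracted from them.

Keep your present fixation time. Stain Prickle together with a junctional marker, and image all samples with identical settings. Measure junctional intensity and asymmetry in clone interiors and in GFP-positive tissue from a comparable wing region. As usual, leave out shared boundary junctions, whose signal belongs to both genotypes. Average within each wing and make a paired comparison, treating animals as replicates. Include equally staged wild-type wings to define normal localization.

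If the clones match that standard, report that one endogenous copy supports Prickle localization at 28 hours. You do not need a series of samples immediately after the shock.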